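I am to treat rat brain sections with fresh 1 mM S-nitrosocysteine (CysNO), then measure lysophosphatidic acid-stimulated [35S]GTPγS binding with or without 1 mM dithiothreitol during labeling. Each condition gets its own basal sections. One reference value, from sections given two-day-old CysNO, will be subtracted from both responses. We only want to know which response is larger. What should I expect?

The obvious worry is that fresh donor raises basal binding, but the matched basal sections handle that.

More interesting is the reference, which could have activity of its own and so distort anything measured from it. Bare steel does this in antiviral tests, reducing recoverable virus so much that a good coating seems useless. CysNO aged in light and air can nearly erase receptor responses, probably through decomposition products, and would disguise the fresh donor's inhibition.

That matters only if the reference survives into the answer. Here the same number comes off both responses and cancels from their difference. I'll proceed as written, compare the two directly, and expect the larger response with dithiothreitol, which reverses the fresh donor's inhibition.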